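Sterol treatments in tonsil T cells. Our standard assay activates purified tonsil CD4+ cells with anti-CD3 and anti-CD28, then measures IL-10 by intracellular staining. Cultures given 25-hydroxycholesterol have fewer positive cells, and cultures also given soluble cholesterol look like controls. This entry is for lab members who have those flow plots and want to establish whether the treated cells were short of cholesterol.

1. Measure LDLR, HMGCS1, FDFT1 and DHCR7 transcripts in the rescued culture. Cholesterol can restore these SREBP-2 targets, so even perfect rescue may mean the inhibition has gone. Include vehicle and each sterol alone for every donor.

2. Calculate 2^(−ΔCt), using target minus reference Ct, and divide by the donor's vehicle value to remove baseline differences. Persistently low values suggest bypass. Recovered values cannot separate supply, resumed synthesis and oxysterol neutralisation, so record only that cholesterol counteracted the oxysterol and IL-10 followed pathway expression.

3. Titrate atorvastatin around 5 µM, with and without 250 µM mevalonate. Reversible suppression independently supports a need for the pathway, although measuring flux takes isotope tracing.

4. Check whether prenyltransferase inhibitors mimic the statin, and whether farnesyl pyrophosphate, geranylgeranyl pyrophosphate or calcitriol reverses it, because the pathway has other products.

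5. Assay cholesterol before writing "depleted", since IL-10 can fall without a detectable change in the total. Totals can miss individual membrane pools.

6. Repeat steps 1 and 2 whenever cells, timing or formulation change, because the transcript recovery is unexplained.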